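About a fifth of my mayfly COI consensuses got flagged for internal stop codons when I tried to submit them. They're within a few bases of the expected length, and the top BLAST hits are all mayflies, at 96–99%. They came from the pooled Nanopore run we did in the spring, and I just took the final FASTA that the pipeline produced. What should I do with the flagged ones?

Most can probably be rescued. Nanopore consensuses often gain or lose a base in a homopolymer, which shifts the reading frame and creates false stops while barely affecting the BLAST match. That fits your slightly off lengths.

First, translate them with the invertebrate mitochondrial code (table 5), and check the frame, orientation and primer trimming. The wrong code would usually flag nearly everything, but it only takes a minute to exclude. Then align the flagged sequences with your passing ones in MAFFT and look for gaps of one or two bases. The error will be upstream of the first stop, usually in a run of As or Ts.

Next, map each specimen's reads to its consensus with minimap2 and view those positions in IGV. If the reads disagree about the length of the run, that points to sequencing error. If you still have the raw signal files, basecall them again with a super-accuracy model suited to your flow cell, rebuild the consensuses and polish with the matching Medaka model. Aim for at least 30 reads each, or 100 or more with noisier R9 data, without loosening tag matching, which can mix specimens. Rerun the passing specimens too, since errors near the ends can escape the flag. ONTbarcoder is a good alternative because it includes translation checks and frameshift correction.

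For any remaining homopolymer errors, you can remove the extra base or insert an N for the missing one, provided the reads and close relatives agree on the location. Record the edits in your methods, and don't copy bases from a BLAST hit.

If a stop or an indel outside a homopolymer is well supported on both strands, suspect a nuclear pseudogene. Two distinct groups of reads suggest a pseudogene or contaminant alongside the real barcode, so build a consensus from each and check both. Anything unresolved is best reamplified and Sanger sequenced, using different primers for suspected pseudogenes. You can submit the clean four fifths in the meantime.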